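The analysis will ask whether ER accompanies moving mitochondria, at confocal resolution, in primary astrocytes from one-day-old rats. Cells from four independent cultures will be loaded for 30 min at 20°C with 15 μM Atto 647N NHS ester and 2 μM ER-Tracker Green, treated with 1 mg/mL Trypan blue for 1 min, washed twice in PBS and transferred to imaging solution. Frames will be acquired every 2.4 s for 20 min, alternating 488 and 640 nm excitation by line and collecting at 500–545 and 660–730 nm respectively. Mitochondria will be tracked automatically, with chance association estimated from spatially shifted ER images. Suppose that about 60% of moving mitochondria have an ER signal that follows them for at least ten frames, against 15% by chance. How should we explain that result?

The observed association is four times the chance estimate, an excess of 45 percentage points. Ten frames span roughly 22 to 24 seconds, so the criterion requires sustained accompaniment, and the shifted images estimate how often an extensive ER network would meet it by coincidence.

Leakage of the mitochondrial dye into the ER channel would also produce a signal that follows mitochondria, but it would require Atto 647N to be excited at 488 nm and emit at 500–545 nm. This dye absorbs very weakly at 488 nm and emits near 665 nm, with essentially nothing in the green window. Conversely, ER-Tracker Green is not appreciably excited at 640 nm, and alternating the lasers by line keeps its faint emission tail out of the far-red image. Bleed-through therefore cannot account for the difference. Line alternation also records the two channels within milliseconds of each other, so organelle movement between them is negligible.

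We will report the observed and chance fractions for each of the four cultures, treating the culture as the unit of replication. A result of 60% against 15% will be read as real association at confocal resolution, meaning proximity within a few hundred nanometres laterally. In these astrocytes, ER accompanies a majority of moving mitochondria for at least part of their journey, far more often than chance predicts.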